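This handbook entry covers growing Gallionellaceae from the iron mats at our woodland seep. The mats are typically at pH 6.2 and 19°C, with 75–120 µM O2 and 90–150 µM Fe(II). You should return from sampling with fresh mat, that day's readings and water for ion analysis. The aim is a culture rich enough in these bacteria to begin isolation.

The customary semisolid overlay on FeS provides less oxygen and iron than our seep. Liquid over a flat plug also falls short, because oxide-laden cells settle onto nearly anoxic FeS.

1. Prepare nutrient-supplemented medium with the seep's major ions, pH and alkalinity, because generic mineral medium tends to enrich less well.
2. Solidify 1–2 mL with 0.5% agarose in a sterile 10 mL tube to provide an FeS-free floor.
3. At a 45° tilt, set 0.5–0.8 mL of autoclaved FeS mixture (1:1 with medium, 1.3% agarose) on one side. Always leave an exposed shelf, because cells landing there receive both substrates.
4. Add 4 mL of liquid medium beneath air, since leaner gas would probably starve the bottom.
5. Measure shelf O2 and Fe(II) in blanks over two weeks, and adjust plug size or depth, because this spot must match the seep.
6. Inoculate 100 µL of 10^-4 to 10^-6 dilutions to thin out competitors. Incubate for 14 days in darkness at 19°C.
7. Check shelf precipitates by qPCR and sequencing, because few sites have been tested.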